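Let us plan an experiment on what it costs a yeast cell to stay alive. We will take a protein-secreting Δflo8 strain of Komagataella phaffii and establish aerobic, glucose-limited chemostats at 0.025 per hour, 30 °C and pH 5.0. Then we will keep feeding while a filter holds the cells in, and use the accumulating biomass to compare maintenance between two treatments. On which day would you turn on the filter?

Many of you will say any day after five volume changes. But that counts medium replaced, and the cells may still be changing. Leave this strain in the chemostat for eighteen days instead of twelve, and its maintenance requirement in the retentostat nearly doubles. Viability suffers, and so does biomass yield. If one treatment waits longer, you may mistake its history for a treatment effect. If both wait long, both could have high maintenance. So choose the date before you inoculate, make it about day twelve, and hold both treatments to it.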